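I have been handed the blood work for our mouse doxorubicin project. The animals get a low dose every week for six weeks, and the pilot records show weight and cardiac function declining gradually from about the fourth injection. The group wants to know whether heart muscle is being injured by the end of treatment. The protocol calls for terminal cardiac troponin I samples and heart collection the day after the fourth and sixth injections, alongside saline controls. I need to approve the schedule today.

If I rushed to move these bleeds to the first two days of the experiment, I could call the regimen harmless before enough drug had been given to do damage.

I would want those early days if one dose left mice looking well and then made them ill days later. Troponin can then rise and disappear before any signs, and routine histology may not reveal what was missed. That calls for samples at about 24 and 48 hours, with 6–8 hours if possible.

Our mice, though, are dosed weekly, and the injury builds with the total dose. Sampling late in the course, while dosing continues and function is declining, puts the measurement where I expect the damage to be.

I will approve the schedule as written. I will bleed the saline mice on the same days and in the same way, avoiding cardiac puncture, and report any negative for those days only. Troponin timing varies from lab to lab, so I will check that ours fits by comparing the two collections with the functional decline.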